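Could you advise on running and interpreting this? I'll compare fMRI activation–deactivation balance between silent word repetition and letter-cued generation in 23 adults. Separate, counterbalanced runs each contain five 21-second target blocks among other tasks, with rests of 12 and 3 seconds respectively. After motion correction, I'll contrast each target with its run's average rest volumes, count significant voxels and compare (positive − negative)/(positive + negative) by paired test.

At first sight, this is a tidy within-person comparison. Each task gets an index from −1 to +1, the order is counterbalanced, and a paired difference would suggest that one task tips the brain further towards activation.

But both indices depend on what counts as rest, and the rests differ fourfold. The BOLD response peaks roughly five seconds after neural activity and takes around ten seconds or more to subside, followed by an undershoot. The later part of a 12-second rest gets reasonably near baseline. A 3-second rest never does, so the generation run's rest volumes will mostly contain the response to whichever task came before.

Would that be enough to move your index? I think so, because you are effectively contrasting generation with the preceding tasks. Shared activations will shrink, as will shared default-mode deactivations. Regions driven by the other tasks can appear deactivated during generation, even if generation does nothing to them. The net direction depends on those tasks, but both voxel counts are directly affected. Having fewer rest volumes also makes the baseline noisier, changing how many voxels pass threshold.

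Counterbalancing cannot cancel this, because the short rest always accompanies generation. Testing 23 people could simply make the artefact convincingly significant. Modelling every task with a haemodynamic response would help, but such brief gaps still leave the baseline poorly estimated.

I would put both tasks in the same runs, with identical rests of roughly 20 to 30 seconds, model all conditions, and check the index across thresholds alongside effect sizes. If the data already exist, report each contrast with its own baseline clearly stated. As designed, a significant paired difference could come from the rest periods alone, so you cannot attribute it to the tasks' activation–deactivation balance.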